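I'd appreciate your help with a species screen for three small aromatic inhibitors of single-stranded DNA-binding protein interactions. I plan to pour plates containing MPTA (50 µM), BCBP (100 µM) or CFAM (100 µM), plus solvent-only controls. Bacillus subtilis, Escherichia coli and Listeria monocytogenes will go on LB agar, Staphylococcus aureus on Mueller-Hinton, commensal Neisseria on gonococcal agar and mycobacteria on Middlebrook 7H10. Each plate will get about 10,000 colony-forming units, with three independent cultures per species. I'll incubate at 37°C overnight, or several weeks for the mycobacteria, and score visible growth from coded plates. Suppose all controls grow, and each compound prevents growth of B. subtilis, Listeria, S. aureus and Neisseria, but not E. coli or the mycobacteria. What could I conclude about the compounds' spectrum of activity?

Visible growth shows whether enough free, intact compound persisted to hold back the inoculum until scoring. A resistant organism will grow, but so will a sensitive one on a plate where the compound is unavailable. Solvent controls cannot separate these cases.

Binding by the medium matters most for Middlebrook 7H10. Its usual OADC supplement supplies about 5 g/L of bovine albumin, roughly 75 µM, against 50–100 µM inhibitor. Albumin binds many small hydrophobic aromatics, often at several sites, so it has the capacity to take up most of the dose. As a rough illustration, a single site with a dissociation constant of 10 µM would leave only about 11 µM of the 50 µM MPTA free. The actual affinities are unknown, but a severalfold loss could easily permit growth. The other agars normally lack this albumin load, and any binding in them evidently left enough compound to inhibit.

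Incubation time adds a second bias in the same direction. The compounds need only last overnight for the other species, but must last weeks at 37°C for the mycobacteria. Their stability is unknown, and survivors could grow out after decay. Mycobacteria as sensitive as B. subtilis could therefore give exactly the plates described. Neither concern explains E. coli, which grew overnight on the same LB that stopped B. subtilis and Listeria.

At these concentrations, the compounds inhibit the three Gram-positive species and the Gram-negative Neisseria, so activity is not confined to Gram-positives. E. coli is insensitive under these conditions, plausibly through exclusion or efflux, although the screen establishes no mechanism. Mycobacterial susceptibility remains undetermined and should not be reported as resistance. To resolve it, plate a sensitive indicator such as B. subtilis on compound-containing 7H10 with and without albumin, both fresh and aged at 37°C, with matching solvent controls. Then retest the mycobacteria over a concentration range in an albumin-free medium that supports them, renewing the compound if necessary.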